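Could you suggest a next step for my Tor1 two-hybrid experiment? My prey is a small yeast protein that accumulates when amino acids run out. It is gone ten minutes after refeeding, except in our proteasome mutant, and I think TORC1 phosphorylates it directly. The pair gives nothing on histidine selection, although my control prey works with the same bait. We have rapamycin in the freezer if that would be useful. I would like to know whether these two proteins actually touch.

Your plates feed the cells, so the prey is probably destroyed before it can report binding. Skip rapamycin, since protective doses stop growth and perturb your bait. Instead, block the proteasome with selective agar containing 75 µM MG-132, 0.5% DMSO and 0.003% SDS, which is needed for uptake. Spot your existing strains on this and on matching agar without MG-132, then compare the pair with a negative control after three days at 30°C. This dose has not been optimized, so check by immunoblot that the prey accumulates, and confirm any positive independently.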